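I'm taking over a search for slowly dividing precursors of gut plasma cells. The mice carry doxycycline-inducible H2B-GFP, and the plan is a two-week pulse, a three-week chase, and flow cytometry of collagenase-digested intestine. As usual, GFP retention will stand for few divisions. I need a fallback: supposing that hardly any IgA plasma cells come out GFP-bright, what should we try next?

Shortening the chase is the easy answer, but it keeps the assumption that a tagged histone leaves only by being shared between daughters, even while the cell becomes something else. If a new state brings another route of loss, the clock runs fast in precisely the cells that enter it.

Our clock is GFP, and it has to survive plasma cell differentiation. Any extra loss would be counted as divisions, and we could dismiss a quiet precursor that really exists.

I have grounds for suspicion. In B cells from a Notch H2B-Venus mouse line, those further toward the plasma cell fate are more often dim at the same division number. About half of marginal zone cells are also dim beforehand despite high Hes1, and seem the more primed. So uneven founders may contribute, and faster removal is only a possibility. Our promoter and tissue differ, and need their own test.

My fallback will be to calibrate the label against an independent division counter. I'll inspect B cells at the end of the pulse, sort bright and dim founders if both exist, and note their background-subtracted GFP, F0. Then I'll add a far-red division dye and differentiate them separately without doxycycline. In each generation n still predicted to exceed background, I'll compare CD138-high and CD138-negative cells with F0/2^n. If both fit, a shorter chase is worth trying. If the CD138-high cells fall short, I'll stop converting their GFP into divisions and look for retention in the precursors themselves.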